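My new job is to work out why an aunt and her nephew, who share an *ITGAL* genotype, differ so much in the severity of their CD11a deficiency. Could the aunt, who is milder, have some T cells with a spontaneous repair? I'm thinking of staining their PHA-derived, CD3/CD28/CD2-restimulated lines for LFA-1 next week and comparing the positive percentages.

A line contains whatever grew, and in this disease such lines come out LFA-1-negative even when the blood holds revertants. Two blank stains could therefore make me drop a correct idea. I need mononuclear cells that have never been cultured, stained for CD11a and T cell memory markers. I'll look for a distinct population, perhaps 1–3%, and sequence its *ITGAL* straight from the sorter. Finding reversion only in the aunt wouldn't prove that it protects her, but it would justify pursuing the question. I'll request fresh blood from both.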